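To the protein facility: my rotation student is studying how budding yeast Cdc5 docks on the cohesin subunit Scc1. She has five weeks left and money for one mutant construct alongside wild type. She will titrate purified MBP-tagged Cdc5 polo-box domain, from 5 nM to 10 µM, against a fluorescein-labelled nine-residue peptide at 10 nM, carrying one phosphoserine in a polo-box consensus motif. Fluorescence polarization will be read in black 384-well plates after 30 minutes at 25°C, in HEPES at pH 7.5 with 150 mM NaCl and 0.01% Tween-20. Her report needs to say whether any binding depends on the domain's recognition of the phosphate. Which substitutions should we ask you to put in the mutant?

The natural target is the conserved histidine and lysine pair that grips the phosphate, His538 and Lys540 in human Plk1, corresponding to His641 and Lys643 in Cdc5. I could also change the conserved tryptophan, but it mainly recognizes the serine preceding the phosphoserine, which would blur her question. A single substitution might leave partial binding, so with one construct I favour changing both phosphate contacts.

Would the assay mislead her? The 10 nM probe would complicate measuring a very tight affinity, but would not hide a large loss of binding. MBP adds mass, which helps polarization, and Tween limits sticking. Thirty minutes should be ample for a short peptide. A flat mutant curve up to 10 µM would give only a bound on affinity, which is enough.

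What troubles me is the step from that flat curve to her conclusion. I would be assuming that the mutant lost binding because it lost the phosphate contacts, yet a poorly folded preparation would look identical. Residual binding would be ambiguous too, since it might come from the fluorescein or the rest of the peptide. Nothing in the design actually varies the phosphate. Wild-type protein against the same peptide with and without it tests the claim directly, whatever the mutant's condition, and she can make that comparison from her existing probe for the price of a little enzyme.

I would order the H641A/K643M double mutant. While it is being made, she should titrate wild type against phosphatase-treated and mock-treated peptide, using a heat-labile enzyme and heating both samples afterwards. If dephosphorylation and mutation each sharply weaken binding, she can report phosphate recognition through that pocket. I am confident in the substitutions, while the size of their effect on this peptide remains for her to measure.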